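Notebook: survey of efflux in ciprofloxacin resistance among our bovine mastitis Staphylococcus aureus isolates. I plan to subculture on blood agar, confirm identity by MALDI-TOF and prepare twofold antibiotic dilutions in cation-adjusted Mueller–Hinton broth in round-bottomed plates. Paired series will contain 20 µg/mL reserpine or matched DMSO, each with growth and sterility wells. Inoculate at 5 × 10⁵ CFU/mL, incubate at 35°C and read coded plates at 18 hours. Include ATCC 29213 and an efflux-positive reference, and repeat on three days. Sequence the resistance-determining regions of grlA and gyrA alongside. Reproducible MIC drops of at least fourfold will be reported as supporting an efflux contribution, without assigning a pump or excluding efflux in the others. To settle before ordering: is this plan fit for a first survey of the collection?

Let us ask how an isolate could be wrongly labelled while both reference strains behaved properly. One route is that reserpine or its solvent inhibits that particular isolate, lowering the MIC without affecting efflux. Matched DMSO accounts for the solvent, and each isolate's reserpine growth well would expose substantial inhibition. Subtler stress could escape those wells, but 20 µg/mL is generally well below inhibitory levels for S. aureus, and mild stress is unlikely to produce a fourfold shift on three separate days.

Reserpine is also poorly soluble, so it could precipitate and leave us with false negatives. A general loss of activity should show up in the efflux-positive reference. That reference cannot tell us whether a field isolate uses a pump that responds poorly to reserpine, but we are explicitly not excluding efflux in isolates that fail to shift. The same restraint covers real twofold effects that fall below our threshold.

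Next, we might mistake ordinary pump activity for the cause of resistance. Basal NorA activity affects ciprofloxacin susceptibility, so an isolate whose resistance comes mainly from target mutations could still respond. That would undermine a claim of overexpression or of resistance caused by efflux alone. Our claim is only that the result supports a contribution, and the grlA and gyrA sequences let us interpret it beside the main alternative mechanism. ATCC 29213 also shows how a susceptible strain responds.

Could the bovine origin matter? Milk and the udder environment may change pump expression, but we are surveying resistance in standard broth, without predicting treatment outcomes. MALDI-TOF deals with confusion with other common mastitis staphylococci, and growth wells would flag isolates too slow to read at 18 hours.

I would order the materials and go ahead as planned. The remaining risks are some missed efflux and an occasional nonspecific shift, and the proposed wording already allows for both. I am confident that this is fit for a first survey of the collection.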